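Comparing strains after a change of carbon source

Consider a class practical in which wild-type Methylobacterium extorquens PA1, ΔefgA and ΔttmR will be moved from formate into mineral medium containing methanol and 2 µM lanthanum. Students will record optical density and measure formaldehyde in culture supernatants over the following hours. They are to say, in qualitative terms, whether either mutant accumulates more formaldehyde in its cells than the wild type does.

Collect supernatants from all three strains at matching times, and compare each mutant's curve with the wild-type curve. That comparison is sufficient here.

It would mislead in medium lacking lanthanides, where ΔttmR reaches several times the wild-type external level despite a normal internal pool. This medium, however, contains 2 µM lanthanum. In that condition, supernatant qualitatively tracks the internal pools of these mutants, and ΔttmR shows no clear excess release. The class therefore has no need to break cells open.

Give every starter the same history on formate and inoculate at equal density. Centrifuge each sample promptly, then incubate 50 µL of the clear liquid with 50 µL of 34 mM Purpald for 20 minutes. Add 33 mM periodate and measure absorbance at 550 nm, using standards prepared in the same medium and handled identically. Plot concentration against time for replicate cultures.

Score a mutant whose curve lies clearly above the wild type's as accumulating more formaldehyde, and score one whose curve overlaps it as showing no clear excess.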